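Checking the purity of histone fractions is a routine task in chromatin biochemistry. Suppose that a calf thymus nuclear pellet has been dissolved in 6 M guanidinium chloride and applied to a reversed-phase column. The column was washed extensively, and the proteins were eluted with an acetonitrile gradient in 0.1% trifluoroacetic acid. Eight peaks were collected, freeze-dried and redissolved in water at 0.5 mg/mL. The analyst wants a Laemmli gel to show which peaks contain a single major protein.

Sample preparation depends on what is in the tube at the time of loading. When molar amounts of guanidinium remain, they precipitate dodecyl sulfate and impair stacking. Such extracts can be equalized near 3 M and run with an early stop to clear the wells and exchange the buffer.

In this example, the proteins stayed bound to the column while the guanidinium washed through. Freeze-drying then removed the volatile solvent. The fractions are essentially protein in water, and standard electrophoresis is appropriate.

Take 8 µL of each fraction, containing 4 µg of protein, and add 2 µL of 5× Laemmli buffer. If residual acid turns the dye yellow, add a trace of Tris base to restore the blue color. Heat for five minutes and load onto a 15% gel alongside size markers. Let the separation proceed continuously, and then stain with Coomassie. One dominant band suggests a largely pure fraction, although proteins of similar size may comigrate. Histones tend to run more slowly than their masses predict, so histone standards help with assignment.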